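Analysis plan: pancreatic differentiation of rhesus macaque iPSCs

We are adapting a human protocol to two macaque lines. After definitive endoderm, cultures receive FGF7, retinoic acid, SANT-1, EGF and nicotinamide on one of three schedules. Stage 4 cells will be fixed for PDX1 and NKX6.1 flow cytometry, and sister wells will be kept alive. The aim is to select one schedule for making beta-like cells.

We will add CDX2 to the panel, with definitive endoderm as the negative control, and report triple-positive cells divided by all PDX1+/NKX6.1+ cells. These media lack a BMP inhibitor, so plentiful double-positive cells could carry an intestinal program and yield few endocrine cells. A high ratio will prompt testing 50 ng/mL Noggin throughout stages 2–4.

Selection will rest on C-peptide+/NKX6.1+ yield after identical induction, because CDX2 can fall without benefit, as with LDN193189 confined to stage 2. The evidence is limited and human, so we will check the ratio against yield in each macaque line.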